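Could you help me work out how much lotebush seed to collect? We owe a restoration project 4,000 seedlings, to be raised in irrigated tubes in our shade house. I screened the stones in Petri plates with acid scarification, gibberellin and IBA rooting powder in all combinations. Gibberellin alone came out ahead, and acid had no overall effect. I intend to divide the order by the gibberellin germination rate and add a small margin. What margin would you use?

Settle the treatment and its yield in tubes first, because your divisor could be several times too high. With stony seed, gibberellin alone can win in plates yet do no better than nothing in soil, where a losing combination may excel. Irrigation possibly leaches the hormone before it crosses an unscarified stone. The evidence is narrow, so check it on lotebush.

1. Keep acid and IBA as candidates. Look at acid with and without IBA, since opposite effects can average to zero.
2. Calibrate acid time on a spare batch, and take hormone doses from your plates.
3. Prepare about 70 stones each for no treatment, acid, gibberellin, IBA, acid plus gibberellin, and all three.
4. Apply acid first, since it would degrade the hormones. Neutralize, wash and dry, then soak in gibberellin, drain and dry. Powder last.
5. Sow in your usual tubes, water normally, and count for two months or more.
6. Choose by live seedlings per stone sown, using a binomial model.

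Then divide 4,000 by the lower confidence limit of the chosen treatment's proportion, and allow for your usual later losses.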